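Dear colleague,

Withholding something tells you little if your system obtains it elsewhere.

Pharmacologists can shut down the enzyme that makes a lipid messenger and see hardly any response, perhaps because the culture serum contains the same messenger. With lipid-depleted serum, a low dose of their drug can work.

Microbiologists can leave out manganese and still overlook a mutant that copes badly without it. A trace of iron conceals the defect, possibly by standing in for manganese in enzymes. Both groups learn more by cutting off the alternative supply. Now to your project.

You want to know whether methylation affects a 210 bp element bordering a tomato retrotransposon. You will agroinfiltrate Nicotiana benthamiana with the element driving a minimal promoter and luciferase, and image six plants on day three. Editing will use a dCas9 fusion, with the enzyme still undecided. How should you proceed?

Leaving out an editor need not leave out the modification. Your leaf, like their serum and iron, may make up the difference by methylating incoming DNA. A methyltransferase alone could then give you a false negative.

The evidence is limited, but demethylation can uncover what added methylation misses, so order TET1 as well as a methyltransferase, with dead versions of both. Run central, terminal and scrambled guides in separate patches. Then bisulfite-sequence the reporter: high baseline methylation favours the TET1 test, and low favours the methyltransferase. Should the leaf look saturated, take the addition experiment into Saccharomyces cerevisiae, whose DNA is unmethylated.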